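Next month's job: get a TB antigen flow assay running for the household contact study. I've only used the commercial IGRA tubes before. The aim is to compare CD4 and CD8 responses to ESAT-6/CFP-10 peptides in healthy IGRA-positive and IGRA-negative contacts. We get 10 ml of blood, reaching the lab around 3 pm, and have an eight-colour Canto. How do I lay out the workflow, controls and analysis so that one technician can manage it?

I'd use whole-blood intracellular cytokine staining, freezing fixed cells for batching.

1. Collect into sodium heparin and stimulate promptly, ideally within two hours of venepuncture.
2. Set up 1 ml each for unstimulated, ESAT-6/CFP-10 (overlapping 15-mers, 2 µg/ml per peptide) and PHA, all with anti-CD28/CD49d (1 µg/ml each).
3. Incubate at 37°C from 3:30 pm, adding brefeldin A (10 µg/ml) at 5:30.
4. At 9 am, add 2 mM EDTA, lyse, fix and freeze in 10% DMSO/FCS.
5. Permeabilise and stain weekly for CD3, CD4, CD8, IFN-γ, TNF and IL-2 with fixation-tolerant clones, including both groups and a reference donor.
6. Acquire whole tubes, since CD8 responses are often sparse. Gate blind and compare background-subtracted frequencies by Mann-Whitney, or a mixed model if contacts share households.

Pilot three donors per group, then lock your positivity criteria.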